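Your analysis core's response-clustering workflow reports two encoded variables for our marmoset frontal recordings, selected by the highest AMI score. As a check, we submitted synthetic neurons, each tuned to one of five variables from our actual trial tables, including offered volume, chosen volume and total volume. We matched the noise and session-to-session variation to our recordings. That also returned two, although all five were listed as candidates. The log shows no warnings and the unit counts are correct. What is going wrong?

Most likely the highest AMI is undercounting, as it can with correlated variables. Related volume measures give similar tuning curves, noise and pooling across sessions blur their clusters together, and AMI's chance correction can penalise even a real extra variable. A coarse two-variable partition then scores best without triggering any warning. Your recordings could therefore encode more than two, though the simulation can't say how many.

I'd check these in order:

1. Overlapping variables. Correlate the five across the trial types used for clustering, then rerun the simulation with noise and session variation reduced stepwise. If five emerge, those are limiting resolution. Pool only similar sessions, merge near-duplicates into families, or add trials that separate them.
2. The selection rule or search limits. If two still wins without noise, compare AMI across all subset sizes and against the true labels. Allow at least ten clusters if both tuning signs occur, and include each variable's negative.
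3. Preprocessing. If even the true five score poorly, check that neurons and candidates share the same condition order, centring and scaling. Variables differing only by scale or offset become identical after normalisation.

For the next run, simulate one to five variables about 100 times each, and report how often each count is recovered. Decide how many are encoded separately from which fit best, using cross-validated regression on single trials to test what each variable adds beyond the others. Ask the core for the full AMI grid too, since two may be winning only narrowly, and report the best subset at every size.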